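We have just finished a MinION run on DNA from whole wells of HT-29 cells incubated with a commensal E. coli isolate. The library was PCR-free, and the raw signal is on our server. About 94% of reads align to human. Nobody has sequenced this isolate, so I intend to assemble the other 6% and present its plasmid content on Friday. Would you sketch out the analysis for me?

Friday's slide could show human repeats as plasmids, beside a fragmented chromosome and inflated coverage. Much of your 6% may be human sequence that failed to align. Require a bacterial mark as well: Dam 6-methyladenine, which needs no bacterial reference to call.

1. Basecall again with a suitable 6mA model, retaining MM and ML tags.
2. Align to a complete human genome, including mitochondria.
3. At each read's Dam sites, count probabilities over 0.8 as methylated and under 0.2 as unmethylated, ignoring the rest.
4. Provisionally keep non-human reads with three or more called sites, at least half methylated. Plot the methylated fractions and adjust the cutoff to the valley where almost no human reads pass.
5. Compute depth from kept bases over genome size, then assemble.

Confirm that dam is present and that each plasmid is methylated and unlike human repeats. Seek missing small plasmids in rejected reads and by PCR. These cutoffs are unvalidated, and newer chemistry may narrow the benefit, so also assemble the full 6% and a size-matched random sample for comparison.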